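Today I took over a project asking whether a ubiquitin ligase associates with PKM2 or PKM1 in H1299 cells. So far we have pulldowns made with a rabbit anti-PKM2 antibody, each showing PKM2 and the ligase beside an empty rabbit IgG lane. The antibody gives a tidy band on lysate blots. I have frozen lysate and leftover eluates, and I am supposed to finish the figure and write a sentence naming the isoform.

A partner band appears because the antibody holds something in native lysate and the partner comes along. That something could include PKM1, which differs from PKM2 by just one alternative exon. A tidy Western blot only tells me about denatured protein, and IgG only measures general stickiness. Our blots could look the same whichever isoform carries the ligase.

1. I will compare the antibody's target region across the isoforms and obtain a selective PKM1 detection antibody.
2. I will probe input, IgG and IP lanes for the ligase, PKM2 and PKM1. The isoforms run together, so I need duplicate membranes.
3. I will look for PKM1 in the eluates even if the input is blank, since precipitation concentrates it.
4. Most importantly, I will repeat the pulldown in PKM2-knockout cells that retain PKM1, matching lysate, antibody and washes to a wild-type sample. Wild-type lysate alone cannot separate cross-capture from mixed oligomers, and knockdown would leave some bait.
5. I will compare PKM1 in the two inputs. Losing PKM2 can raise it, making cross-capture look worse than it normally is.

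If PKM1 and the ligase are present in the knockout input but missing from its pulldown, I can write that ligase recovery depends on PKM2.

If both stay above IgG, the antibody cross-reacts and PKM1 may also associate with the ligase. That would not exclude PKM2, so I would write that the isoform is unresolved. I would then use another antibody validated by knockout IP, or pull down each tagged isoform separately at comparable expression. A ligase IP blotted for both forms would provide a further check.

The evidence for this kind of cross-capture is narrow, and I cannot say how likely it is with our antibody until I test it. These controls also will not tell me what fraction of the wild-type signal each isoform contributes, or whether binding is direct.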